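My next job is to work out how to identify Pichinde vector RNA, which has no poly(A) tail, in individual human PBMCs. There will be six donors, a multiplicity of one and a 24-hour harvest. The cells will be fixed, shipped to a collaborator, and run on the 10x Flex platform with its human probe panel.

This resembles cases where an assay recovers a molecule that it was never designed for, making special reagents unnecessary. In the 5′ kit, oligo-dT captures arenavirus vector RNA in roughly a third of monocytes, perhaps from internal sites, and adding vector genes to the reference reveals it.

That depends on oligo-dT copying the sample's RNA, which Flex doesn't do. It sequences probe pairs that have hybridised to chosen targets and been ligated, and a human panel has none for Pichinde. There will be no incidental vector cDNA to recover. I'll take the conventional route, ordering custom probe pairs for NP and the transgene and adding them to the panel and its analysis files.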